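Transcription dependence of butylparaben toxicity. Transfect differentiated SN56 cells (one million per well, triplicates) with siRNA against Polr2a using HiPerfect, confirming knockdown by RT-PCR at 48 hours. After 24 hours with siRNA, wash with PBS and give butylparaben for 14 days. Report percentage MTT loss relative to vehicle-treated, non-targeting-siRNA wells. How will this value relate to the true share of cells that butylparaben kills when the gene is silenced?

Your denominator is the main difficulty, because the treated wells differ from it in both butylparaben exposure and Polr2a silencing. Polr2a encodes the catalytic subunit of RNA polymerase II, which even differentiated, non-dividing cells need to survive. Knockdown would have to be almost harmless for your comparison to work, and over two weeks that is unlikely. Effective depletion should kill many cells and lower MTT reduction in the survivors, and your calculation assigns all of that loss to butylparaben.

The error could be large. As an illustration, if silencing alone leaves 30% of the control signal and butylparaben kills 20% of the remaining cells, you would read 24% and report a 76% loss. Even complete protection from butylparaben would appear as a 70% loss.

The knockdown may also fade. Washing does not remove siRNA already inside cells, and silencing lasts longer without division, but RT-PCR at 48 hours cannot establish it at day 14. Recovery would not undo the earlier deaths, and the surviving population would be enriched for poorly transfected or recovered cells. Your final signal could therefore come largely from cells in which the gene is no longer silenced.

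Expect your value to overestimate the share killed by butylparaben, probably substantially, and possibly to approach complete loss whatever the compound does. Add vehicle-treated Polr2a-siRNA wells and calculate the loss as 100 × (1 − silenced with butylparaben / silenced with vehicle), then compare it with the equivalent non-targeting pair. If the silenced vehicle wells are near background by day 14, no normalisation will rescue the experiment. I would first find a window, probably a few days, in which the protein is depleted but the cells remain viable, and test butylparaben there with direct live and dead counts alongside MTT.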